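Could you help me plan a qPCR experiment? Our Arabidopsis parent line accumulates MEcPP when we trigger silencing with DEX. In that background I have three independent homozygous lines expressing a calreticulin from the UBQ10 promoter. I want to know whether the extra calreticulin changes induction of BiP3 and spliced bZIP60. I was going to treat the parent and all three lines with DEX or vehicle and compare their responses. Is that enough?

Yes, that design answers your question. Extra care is needed when the transgene is switched on with estradiol, which can itself dampen these markers in MEcPP-accumulating plants, even with no XVE construct and with silencing and MEcPP unchanged. The evidence for that is limited, but in such experiments the parent given both inducers takes priority over unstressed baselines. Your UBQ10 promoter is constitutive, so no plant receives estradiol and you can proceed as planned.

1. Grow all four genotypes together from seed of similar age, and randomize the plate positions. Four independent plates per genotype and treatment is a reasonable start, with each plate's pooled seedlings counting as one replicate.

2. Apply your established DEX dose or an equal amount of solvent. Harvest everything after the same interval and at the same time of day.

3. Confirm calreticulin overexpression in each line. Check that knockdown and MEcPP accumulation are comparable with the parent's, since weaker silencing could also give a weaker response.

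4. Measure both markers and a reference gene that is stable under these treatments. Check that the primers have similar efficiencies, close to a doubling per cycle.

5. Average the technical wells, then calculate y = Ct(reference) − Ct(marker) for each biological replicate.

6. For each genotype, subtract mean y with vehicle from mean y with DEX to get log2 induction. Subtract the parent's induction from each overexpressor's. A negative value means weaker induction.

7. Test the genotype × DEX interaction in a two-way ANOVA. Report the three comparisons with the parent, with confidence intervals adjusted for multiple comparisons.

8. Compare the vehicle groups too, because a raised resting level can shrink fold induction without lowering the stressed level.

A consistent shift across the independent lines supports a calreticulin effect. A shift in just one could reflect its insertion site or expression level.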